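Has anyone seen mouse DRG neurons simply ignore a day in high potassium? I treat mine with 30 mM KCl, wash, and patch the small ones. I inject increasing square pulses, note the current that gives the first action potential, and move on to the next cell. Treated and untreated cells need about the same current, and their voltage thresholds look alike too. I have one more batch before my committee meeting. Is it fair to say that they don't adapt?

Not yet. Your protocol tests whether a cell can fire once to a sudden jolt, which it may manage with much less sodium current because the channels open before they have time to inactivate. A slow ramp allows inactivation along the way. People avoid ramps for that reason, but it is probably why they expose this change.

Give each cell in your next batch both waveforms, from −60 mV and within an hour of washing:

1. Deliver ramps lasting exactly 1 s, adding 10 pA to the peak each sweep. Stop at reliable firing or 1 nA.
2. Find rheobase with 1 s square pulses, 10 pA apart.
3. Keep going to two, three and four times rheobase, counting spikes. Look for cells that fire just once however hard you push.

Lead with ramp rheobase and the proportion that fire to ramps, using Fisher's exact test for the latter. Above all, don't discard a cell that is silent on ramps but spikes to a pulse. That silence is a result, so keep it as censored at 1 nA.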